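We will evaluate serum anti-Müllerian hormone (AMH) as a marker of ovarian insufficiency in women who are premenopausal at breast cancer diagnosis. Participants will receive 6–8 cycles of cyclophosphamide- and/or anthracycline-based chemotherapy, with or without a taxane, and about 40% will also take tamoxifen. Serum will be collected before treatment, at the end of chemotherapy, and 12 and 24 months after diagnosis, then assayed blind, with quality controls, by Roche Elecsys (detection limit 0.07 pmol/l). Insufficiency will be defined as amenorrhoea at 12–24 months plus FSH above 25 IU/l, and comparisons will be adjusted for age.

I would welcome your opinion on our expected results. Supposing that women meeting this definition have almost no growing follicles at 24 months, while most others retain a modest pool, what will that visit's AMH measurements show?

A granulosa cell in a small growing follicle is dividing and secreting AMH when chemotherapy arrives. Many such cells die, and their hormone clears within days, so AMH falls steeply during treatment. Surviving primordial follicles then continue to enter growth, taking several months to become substantial AMH producers. By the 24-month visit they have had about eighteen months to do so. Serum AMH should then reflect the remaining pool, with little influence from the acute injury.

For a follicle in a woman taking tamoxifen, drug exposure is still continuing at sampling. Altered oestrogen feedback may change its gonadotrophin stimulation and shift AMH modestly. However, early follicle growth is largely independent of gonadotrophins, and the granulosa cells continue secreting. To hide a pool producing roughly 0.5–2 pmol/l, tamoxifen would have to lower AMH about seven- to thirtyfold, far beyond its likely effect. Nor can it raise AMH appreciably in an ovary with almost no cells left to make it. It is therefore unlikely to create or erase the difference.

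Tamoxifen could also affect classification, because it can cause amenorrhoea despite active ovaries and can lower FSH after ovarian failure. Requiring raised FSH guards against much of the first problem. The second may place a few depleted women in the comparison group, adding some overlap, but the supposition that most of that group retain follicles limits its size.

At 24 months, AMH should be below or close to 0.07 pmol/l in nearly all women with insufficiency. Most others should have clearly higher, detectable concentrations, roughly a few tenths to a few pmol/l, although these will be well below their pretreatment values. A minority of them, especially older women, will also have undetectable AMH. The group difference should persist after age adjustment and appear in both tamoxifen users and non-users.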